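Some stretches of chromosome yield extra DNA before any antibody touches them, probably because they fragment and are recovered more easily. That struck me in today's reading on ChIP-seq, which locates a protein by sequencing the DNA captured with it. Such sites can look occupied until their reads are divided by those from the starting material.

My general note is that a measurement with two contributors can't credit a group difference to just one of them.

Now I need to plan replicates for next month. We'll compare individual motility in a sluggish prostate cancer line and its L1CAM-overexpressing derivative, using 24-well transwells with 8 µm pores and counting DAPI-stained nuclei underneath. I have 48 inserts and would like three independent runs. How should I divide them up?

Replication won't help if my count also has two contributors, because every run would repeat the bias. Nuclei underneath are my reads, motility is my occupancy, and freedom from neighbours corresponds to easy DNA recovery. L1CAM is an adhesion molecule, so on a packed membrane the derivative would probably clump and stay on top. Three runs could agree that it is slower when it is really faster. I have no starting material to divide by, so I must deal with this at seeding.

Crowding plus a long incubation can flip the apparent effect, though the evidence comes from only one line. Twelve inserts will go to a pilot: both lines, at 2 × 10⁴ and 2 × 10⁵ cells, for 4, 8 and 16 hours. I'll take the earliest countable time at which sparse cells remain mostly single on top. Each run then gets four sparse and two dense inserts per line, with a separate ratio for each density. If counts are low, I'll score whole membranes and order more inserts before adding cells or hours.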